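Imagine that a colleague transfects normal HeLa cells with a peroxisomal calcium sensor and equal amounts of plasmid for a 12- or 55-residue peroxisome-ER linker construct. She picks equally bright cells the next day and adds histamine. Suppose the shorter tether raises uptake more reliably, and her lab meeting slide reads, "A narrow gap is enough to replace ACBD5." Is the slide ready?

The slide overreaches twice. Equal brightness does not guarantee equal bridging, because linkers can change targeting and peroxisome position, though the evidence is qualitative. She should check both against a peroxisome marker with her sensor co-expressed.

A tether can also enhance uptake in normal cells yet give no detectable rescue. She needs both constructs and a non-bridging control under control and ACBD5 siRNA, testing the tether-by-depletion interaction on the ER-release rise across independent transfections. For now, she should drop both the gap and replacement claims and report a construct effect in normal cells.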